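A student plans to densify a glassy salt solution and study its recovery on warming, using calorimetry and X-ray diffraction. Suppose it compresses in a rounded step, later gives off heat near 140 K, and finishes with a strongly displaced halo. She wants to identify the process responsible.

Do these signs prove polyamorphism? They do not, since one particular glass, hyperquenched 5.8 mol % LiCl, displays them while apparently merely relaxing.

What should she measure? Since labs obtain differing results, she should pressure-anneal her own glass and water identically, inspect first scans for a separate glass transition near 120 K, and watch diffraction during warming. A large 140 K rescan step alone settles nothing.

What if only water shows that lower transition? If her glass has one large step and its halo moves smoothly, she should conclude that it probably relaxes.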